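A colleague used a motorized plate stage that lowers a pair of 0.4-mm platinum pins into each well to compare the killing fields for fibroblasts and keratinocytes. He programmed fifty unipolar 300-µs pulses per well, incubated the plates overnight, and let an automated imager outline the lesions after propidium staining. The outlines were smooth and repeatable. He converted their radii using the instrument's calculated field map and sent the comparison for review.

Rerun the plates with a thicker negative pin, and stain 2–4 hours after exposure. Automation does not stop 300-µs trains from covering a fine cathode with bubbles. The field map assumes uniform liquid, so it may be wrong at both pins by an unknown amount. Overnight incubation adds another error: dead cells shed and survivors reclaim the margin, so the faster-spreading line could falsely appear harder to kill.

Start with a 1.2-mm cathode, a 0.5-mm anode, and 2.2 mm between centers, in strongly buffered medium. Recompute the map for that head, well, and fill height at 1 V, 5 µm above the base. Have the imager measure from the anode's center to the lesion edge, perpendicular to the pin pair. Multiply the mapped value there by the programmed voltage to get each line's threshold for this train.

These remedies have had mixed results elsewhere, so test them on this instrument. Watch the harshest train for gas, require agreement between two voltages, and stain each line at several times through 24 hours, adopting the time of its largest lesion after resealing.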